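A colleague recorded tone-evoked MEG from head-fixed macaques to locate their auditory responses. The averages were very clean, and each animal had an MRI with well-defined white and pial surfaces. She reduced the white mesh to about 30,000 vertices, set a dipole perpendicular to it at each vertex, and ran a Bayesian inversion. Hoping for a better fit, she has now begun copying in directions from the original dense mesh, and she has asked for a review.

MEG fields come mainly from currents along cortical columns, which need not meet the white boundary at right angles. Denser normals still describe only that boundary. In humans they turn dipoles by about 10°, below the roughly 15° that clean data resolve, so her edit is unlikely to help.

She should instead point each dipole from its white vertex w to the matching pial vertex p, using (p − w)/‖p − w‖. In humans these link vectors turn dipoles by about 25°. She must retain identical vertices and triangles in both meshes, since separate decimation breaks the pairing. She can then recompute the lead fields, invert the same averages, and subtract her original free energy. A difference above 3 favors the links, and one below −3 favors the normals.

The human evidence is thin and may not transfer to macaques. To check, she should simulate patches at her signal-to-noise ratio, rotate orientations in 7° steps until free energy drops by 3, and see whether the mean link-to-normal angle exceeds that rotation.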